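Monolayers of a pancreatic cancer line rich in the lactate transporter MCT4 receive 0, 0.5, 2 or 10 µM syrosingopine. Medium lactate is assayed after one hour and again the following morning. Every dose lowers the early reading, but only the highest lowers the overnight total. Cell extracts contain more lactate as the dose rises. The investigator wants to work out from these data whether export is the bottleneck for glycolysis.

Lactate reaches the medium by being made and then exported. Per unit cell volume,

d[lactate]in/dt = production − J,

J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out),

where P is permeability. Halving P initially halves J. Production then exceeds export, so lactate accumulates. If glycolysis tolerates this, the bracketed term doubles and J recovers. Early readings can thus exaggerate lasting inhibition, and raised internal lactate is expected even with full compensation.

Production also depends on intracellular pH (pHi). For pancreatic lines, steady flux is roughly

J/Jmax = 1/(1 + 10^(2.25 × (7.1 − pHi))).

This gives 0.63 at pHi 7.2 and 0.50 at 7.1. Slight acidification by drug or spent medium could therefore explain the top dose's effect. Separating these possibilities requires pHi, P and sustained J.

1. Measure pHi at each dose with a calibrated ratiometric dye, favouring doses that leave it unchanged.
2. Equilibrate cells with 30 mM lactate for about five minutes. Setting J to zero gives [lactate]in = 30 mM × 10^(pHi − solution pH).
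3. Withdraw lactate rapidly, with drug present throughout, because slow exchange underestimates P. The external term vanishes and each departing lactate removes a proton, so P = β × (initial dpHi/dt)/([H⁺]in[lactate]in). Obtain the intrinsic buffering capacity β by stepwise ammonium removal. Repeat after overnight treatment, which may induce another isoform.
4. Sample lactate over about 16 hours in strongly buffered medium, matching density, volume and starting pH. Record medium pH and take slopes after any lag.
5. Plot relative J against relative P. Constant J indicates compensation, and a proportional fall at constant pHi supports an export bottleneck. Where pHi falls, compare the loss with a drug-free flux–pHi curve made by varying medium pH.

Compensation is not a universal finding. Output can remain depressed in breast cancer and osteosarcoma lines, and near-total blockade may defeat it. Recalibrate the pH curve and test tolerance to added L-lactate in your own line.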